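Dear Tomas,

When feed mill invoices and farmers' recollections identify the same dairy herds as antimicrobial users, it is tempting to call the count complete. But premixes bought from veterinarians never pass through a mill, and farmers leave them out too, perhaps forgetting short treatments.

Eye scans offer a similar false assurance. Collagen can alter light's polarization so that a conventional scanner shows intact tissue as a gap. The gap recurs in slice after slice, since all use the same optics. In each case, the confirming source is blind where the first one is.

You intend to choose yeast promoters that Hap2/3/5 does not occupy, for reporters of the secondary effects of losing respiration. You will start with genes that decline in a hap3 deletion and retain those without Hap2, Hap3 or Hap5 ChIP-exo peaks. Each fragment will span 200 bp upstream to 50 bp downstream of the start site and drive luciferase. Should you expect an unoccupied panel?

Your three filters all depend on one way of capturing a protein, so whatever escapes one is liable to escape the rest. The subunit maps are your adjacent slices, and sites that resist capture are your veterinary sales. For this complex, roughly one occupied site in three escapes, especially in the window you are cloning, possibly because initiation proteins obstruct crosslinking or antibodies. Expect some supposedly secondary reporters to respond to Hap directly.

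Scan every fragment for the motif, including the downstream portion, and prefer those with neither motif nor peak. Another good ChIP dataset may expose more bound promoters, although its silence cannot clear one. Treat any motif-bearing fragment as possibly direct. Before including it, compare UV dimer patterns at the native promoter in cells and naked DNA, or test whether mutating the motif removes its Hap dependence.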